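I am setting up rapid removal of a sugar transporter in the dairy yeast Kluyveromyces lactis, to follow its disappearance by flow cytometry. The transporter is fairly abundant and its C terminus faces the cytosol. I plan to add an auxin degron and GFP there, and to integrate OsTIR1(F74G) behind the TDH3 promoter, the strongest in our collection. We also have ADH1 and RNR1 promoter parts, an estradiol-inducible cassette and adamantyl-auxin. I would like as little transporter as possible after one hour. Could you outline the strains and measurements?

Change the promoter first, and make ADH1 your starting point. In Saccharomyces cerevisiae it already supplies enough receptor. TDH3 brings no gain, and can both remove more protein before treatment and leave more afterwards. Surplus receptor may occupy target and ligase separately instead of joining them, although this is unproven. The evidence covers few proteins, so check the best level in K. lactis.

1. Tag the transporter with mIAA7 and GFP. AID* also works, while mAID disturbs untreated levels more.

2. Integrate the receptor under ADH1 in one derivative and RNR1 in another. Include TDH3 only if you want to measure its penalty. Keep an untagged strain and a tagged strain without receptor.

3. Give growing cultures 0.5 µM adamantyl-auxin and sample at 0, 15, 30, 60, 90 and 120 minutes.

4. Call the signal F(t), the untagged background B and the receptor-free signal N. Calculate basal loss as 1 − (F(0) − B)/(N − B) and the fraction remaining as (F(t) − B)/(F(0) − B). You need both, because normalising to time zero hides protein already lost.

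5. Use S. cerevisiae as a rough guide. Proteins around the 80th to 90th abundance percentile can fall by about 90% in 30 minutes and over 95% in an hour, so a plateau above 10% deserves attention. The top 5% may need two hours or more, and the most abundant may lose half at best. Up to 5 µM auxin may help those slightly, but extra receptor will not rescue them.

6. Keep the promoter that leaves least transporter at 60 minutes with acceptable basal loss. Make this comparison before adding receptor copies or localisation signals.

7. If basal loss remains unacceptable, try estradiol-controlled GEM-GAL expression, after confirming that it works in your species. Pre-induce briefly with 800 nM estradiol. Simultaneous addition with auxin can cost about an hour, and overnight induction increases basal loss.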